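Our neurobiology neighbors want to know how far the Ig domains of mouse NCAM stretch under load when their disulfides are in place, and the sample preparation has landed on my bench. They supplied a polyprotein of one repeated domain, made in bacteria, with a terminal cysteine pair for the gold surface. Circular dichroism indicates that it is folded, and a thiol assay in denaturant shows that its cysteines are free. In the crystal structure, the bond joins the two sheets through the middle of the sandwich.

The standard move would be to add hydrogen peroxide and wait. That works for surface thiols, but a pair in the middle of a folded domain can remain mostly reduced after several days, probably because the oxidant is excluded. Rate constants for free thiols won't predict the yield, and storage in the fridge is unlikely to help. The change that counts is adding copper.

I'll begin by exchanging the protein into buffer with no reducing agent or chelator, since EDTA would tie up the catalyst, and reserving an untreated control. The remainder receives CuCl₂ at 1 mM and peroxide at 0.3% for an overnight reaction. Domains differ in how readily they convert, so half will stay at 4 °C and half at room temperature.

By morning the terminal pair will probably be oxidized as well, which would hamper attachment. I'll put the tubes on ice and add TCEP to 20 mM for 30–60 minutes. It reduces whatever it can reach, so the ends should come free while the bond between the sheets persists. Each sample then goes over a size exclusion column equilibrated in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

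To predict the oxidized step, I'll subtract about 0.4 nm per residue inside the loop from the reduced contour length increment and convert to extension at the applied force. The oxidized fraction is the number of shortened unfoldings over the number of all unfoldings. Bonded domains can be the weaker ones, so gentle or brief pulls could miss reduced domains and inflate that fraction. If the domain has a third cysteine, I'll calculate every pairing and exclude delayed rearrangement steps.

Support for this chemistry is confined to a handful of titin constructs, so my control must show whether it transfers. I'll also check for side-chain damage by intact mass, look for aggregation, and remind our neighbors that pairings made in a tube may differ from those in cells.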